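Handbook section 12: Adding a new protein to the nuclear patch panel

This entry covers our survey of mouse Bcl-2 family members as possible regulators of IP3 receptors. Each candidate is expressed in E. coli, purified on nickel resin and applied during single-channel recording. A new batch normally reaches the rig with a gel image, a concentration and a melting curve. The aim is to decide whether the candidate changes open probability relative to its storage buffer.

An unchanged open probability can reflect a missing membrane anchor. On limited evidence, purified Bcl-xL needs its anchor to inhibit IP3R1, although Bcl-2 does not.

1. Express each candidate at full length, because relatives tolerate different deletions.
2. Verify its intact mass, because gels can miss tail clipping during production.
3. Confirm a known membrane activity, such as blocking Bax-driven liposome leakage for antiapoptotic members, because a high melting temperature does not establish function.
4. Record any truncation alongside the validated complete protein, and adopt it only if their activities match across concentrations.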